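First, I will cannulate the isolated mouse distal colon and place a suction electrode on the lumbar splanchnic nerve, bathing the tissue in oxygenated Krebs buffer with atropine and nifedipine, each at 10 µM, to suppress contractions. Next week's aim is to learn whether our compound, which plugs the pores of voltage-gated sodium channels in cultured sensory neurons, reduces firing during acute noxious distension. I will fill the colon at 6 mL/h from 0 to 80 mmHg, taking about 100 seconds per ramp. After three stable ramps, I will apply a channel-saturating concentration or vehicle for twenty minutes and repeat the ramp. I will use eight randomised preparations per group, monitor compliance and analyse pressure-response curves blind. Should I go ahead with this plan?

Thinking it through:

Moving from cultured neurons to intact colon changes how the compound reaches its target. In a dish the membrane is exposed, whereas here the drug must cross tissue. For a small molecule with an effective diffusion coefficient of around a hundred square micrometres per second, crossing two hundred micrometres takes a few minutes. Binding could slow that, but many splanchnic endings lie near vessels in the mesentery and outer wall, so twenty minutes at a saturating concentration is a reasonable exposure.

The stimulus differs too, since culture experiments usually use abrupt electrical steps and our ramp lasts about 100 seconds. Slow depolarisation can inactivate some sodium channels and shift the load to others, which could matter if we were assigning a role to one subtype. We are asking only whether this compound reduces firing, however, and every propagated spike still needs sodium channels. A pore blocker should act throughout the ramp, and reaching 80 mmHg takes us well into the noxious range. Block along the axon would also count as a true reduction.

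Could the bath additives hide an effect? Atropine blocks muscarinic receptors and nifedipine mainly blocks L-type calcium channels, and distension still evokes robust afferent firing in their presence. Any modest influence on excitability is shared by baseline, vehicle and drug ramps. By suppressing contractions, they also make it less likely that muscle relaxation will masquerade as nerve block, and our compliance measurements would reveal a remaining mechanical change.

Repeated high pressures could cause the response to fade, but three stable ramps establish a baseline and the vehicle group experiences the same delay and distension. With each colon providing its own reference, eight randomised preparations per group, analysed blind, should be reasonable for detecting a substantial reduction.

None of these concerns warrants changing the experiment, and I am fairly confident that it will answer the question posed. We should go ahead next week as planned.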